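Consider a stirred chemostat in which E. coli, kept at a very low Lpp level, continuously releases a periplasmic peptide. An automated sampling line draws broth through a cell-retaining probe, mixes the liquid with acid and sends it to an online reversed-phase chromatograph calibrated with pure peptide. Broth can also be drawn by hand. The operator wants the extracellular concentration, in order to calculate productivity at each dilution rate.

Draw broth by hand, pellet the cells, and heat the unfiltered, unacidified supernatant in SDS sample buffer. The need for this follows from where the peptide can be.

Such cells shed outer membrane vesicles. Write the total concentration as T = F + V, where F is free and V is enclosed. The chromatograph reads H = F + rV, where r is the fraction of enclosed peptide passing the probe and released by acid. If V dominates and r is small, H misses almost everything. A spike S gives F + S + rV, so its recovery looks perfect whatever r is. Microtiter validation cannot establish V or r in the chemostat.

SDS dissolves vesicles, so a gel estimates T. Run dilutions on a Tricine gel with purified standards and a pre-induction control, stain with Coomassie, and read the intact band within the linear range:

T (g/L) = band µg ÷ µL of original supernatant loaded.

Use H only once it equals T within replicate error early, midway and late, and at each dilution rate. Enclosure is inferred from one peptide and host, so this comparison decides.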